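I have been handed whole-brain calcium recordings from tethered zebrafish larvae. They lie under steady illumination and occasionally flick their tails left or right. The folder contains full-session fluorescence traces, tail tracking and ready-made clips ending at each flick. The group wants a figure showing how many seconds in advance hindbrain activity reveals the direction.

A quick decode of those clips could mistake the persistence of neurons and indicator for advance planning. Every clip ends in a flick, so slow signals can separate early without forecasting anything.

I'll take regularly spaced, past-only windows throughout the waits, label them left, right or nothing within several horizons, and keep natural frequencies. I'll claim only horizons where fluorescence lowers held-out log loss for direction.

Any clip-based curve must also beat a simulation with matching dynamics and randomly gated flicks. Shuffling labels won't do, since the clips really differ.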